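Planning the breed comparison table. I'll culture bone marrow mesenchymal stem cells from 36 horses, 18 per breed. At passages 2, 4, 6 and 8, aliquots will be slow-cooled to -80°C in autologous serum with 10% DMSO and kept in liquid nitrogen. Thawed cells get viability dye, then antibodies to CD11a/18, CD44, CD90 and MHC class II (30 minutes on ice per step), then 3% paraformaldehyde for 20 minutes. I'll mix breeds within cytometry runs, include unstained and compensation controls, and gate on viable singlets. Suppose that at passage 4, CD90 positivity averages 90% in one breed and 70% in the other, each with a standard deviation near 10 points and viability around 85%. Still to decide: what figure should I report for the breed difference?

Report a difference of 20 percentage points in CD90 positivity at passage 4, with a 95% confidence interval of about 13 to 27 points.

The horse is the unit of replication. With 18 per breed and standard deviations near 10, the standard error of the difference is 10 × √(2/18), or about 3.3 points. Multiplying by 2.03, the t value for 34 degrees of freedom, gives a margin of about 6.8 points. The t statistic is about 6, so p is below 0.001.

Could freezing and thawing have created the gap by selectively killing cells? It would have to act very differently in the two breeds, yet both get the same procedure and recover with about 85% viability. Even if every dead cell in the lower breed were CD90 positive, including them would only raise its figure from 70% to about 75%. Selective death is therefore not a credible explanation for a 20-point gap, and no correction is warranted. Dead cells are gated out, staining and fixation are shared, and mixing breeds within runs keeps instrument variation from tracking breed.

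The table entry will read: "At passage 4, CD90 was expressed by 90 ± 10% versus 70 ± 10% of viable thawed cells (mean ± SD, 18 horses per breed), a difference of 20 percentage points (95% CI 13 to 27)."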